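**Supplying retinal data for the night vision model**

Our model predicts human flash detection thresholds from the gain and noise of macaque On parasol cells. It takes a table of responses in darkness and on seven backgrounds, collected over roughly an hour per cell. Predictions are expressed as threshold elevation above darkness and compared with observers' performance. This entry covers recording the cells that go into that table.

1. Record dark responses at several flash strengths before the tissue sees any background. Weak dark responses are nonlinearly suppressed, and exposure can enlarge them without meaningful bleaching.
2. Check drift with a fixed flash on about 0.05 isomerizations per rod per second, immediately afterward and between backgrounds. Responses there are linear, whereas revisiting darkness can disguise rundown.
3. Discard periods with sustained reference shifts, which the model would mistake for adaptation.
4. Enter only initial dark gains, with their flash strengths. Later values can exaggerate every predicted threshold elevation.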